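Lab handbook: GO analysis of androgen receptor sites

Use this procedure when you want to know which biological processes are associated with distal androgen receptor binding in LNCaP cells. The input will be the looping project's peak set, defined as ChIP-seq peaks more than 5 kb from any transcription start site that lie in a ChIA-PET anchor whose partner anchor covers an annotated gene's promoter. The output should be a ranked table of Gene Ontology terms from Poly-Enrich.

With a genome-wide peak list, many distal peaks have no supported link. Those need to go to the nearest gene, since a map does not significantly improve on nearest-gene assignment if they are dropped. In this set, however, a peak qualifies by having a loop to a promoter. None is left over, so ordinary assignment by links is right.

1. Load the peaks, loops and gene annotation in the same genome build. Mixed builds produce wrong overlaps, often without any error message.

2. Use the anchor coordinates that defined the set. Every peak already lies in an anchor, so widening them cannot recover any more peaks.

3. Assign each peak to the gene or genes whose promoters lie in the partner anchor. Do this even when another gene is closer, because the loop is the evidence this project is built on.

4. Collapse repeated peak-gene pairs. Several loops can join the same site to the same promoter, and that should not inflate the gene's peak count.

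5. Confirm that the number of distinct assigned peaks equals the number of input peaks. They must agree by definition, so a mismatch means there is a file or script error to fix.

6. Run Poly-Enrich with GO Biological Process terms and control the false discovery rate, because many terms are tested at once.

7. Record the loop file, annotation release and GO version, so that someone else can reproduce the table. Describe the results as applying to promoter-looped androgen receptor sites, since those are the sites tested.

Once the counts agree, report the ranked terms from the loop assignments as they stand.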